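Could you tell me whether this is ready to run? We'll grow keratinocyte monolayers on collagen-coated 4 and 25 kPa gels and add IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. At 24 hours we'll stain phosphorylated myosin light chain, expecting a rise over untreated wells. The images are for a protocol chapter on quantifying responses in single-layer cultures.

You might fear that gels will mute the response, but it persists from 0.5 to 50 kPa, which covers both of yours.

A flat culture on a compliant support does invite another question, namely whether it is standing in for tissue. A signal can respond differently when cells are anchored differently. That may be why this mixture raises myosin phosphorylation in monolayers, however soft the gel in that range, but lowers it in stratified epidermis. To be misled, though, you would have to carry the result into layered tissue, and your chapter concerns the very kind of culture you are staining.

So run it as written. Image treated and untreated wells with identical settings, subtract background, and calculate the treated/control ratio at each stiffness. Expect an increase on both gels.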